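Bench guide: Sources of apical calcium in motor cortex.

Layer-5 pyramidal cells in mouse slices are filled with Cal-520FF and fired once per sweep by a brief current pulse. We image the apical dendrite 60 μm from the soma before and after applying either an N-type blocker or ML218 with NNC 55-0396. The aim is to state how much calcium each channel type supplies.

1. Image voltage at that site under each treatment. The T-type pair can shrink the spike, while N-type block can widen it through lost BK channel activation, raising calcium. Labs disagree, so check your preparation.
2. Treat 1 − drug/control as a share only with selective block and an unchanged spike, because reshaping alters other channels' influx.
3. If the spike shrinks, report the share as unresolved and try an unrelated blocker.
4. If calcium rises or the spike widens early, block BK first with 1 μM iberiotoxin and retest. Calculate 1 − (both drugs)/(iberiotoxin alone), which describes the broadened spike.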